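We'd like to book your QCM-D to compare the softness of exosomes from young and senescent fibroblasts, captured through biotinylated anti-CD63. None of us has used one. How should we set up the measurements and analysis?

I'd compare ΔD/Δf, the dissipation shift per frequency shift, at matched loading. A larger magnitude suggests softer vesicles, but bigger ones also raise it, so purify both samples identically by size exclusion and measure their sizes and concentrations first.

Book a training and pilot day, then two or three measurement days. Use biotin-PEG gold sensors at 25 °C with degassed PBS. Once drift is below about 1 Hz per hour, add neutravidin at 25 µg/mL, then antibody at 10 µg/mL, each to a plateau followed by a rinse. Load exosomes in the same buffer at roughly 10¹⁰ particles/mL and 10 to 20 µL/min for an hour or two, then rinse. Bring about 2.5 mL per channel, or recirculate if material is scarce.

Run young and senescent samples side by side with an isotype control, using at least three independent preparations and swapping channels between runs.

Zero both signals just before adding exosomes. Tethered vesicles interact through the liquid even when sparse, so the ratio falls throughout loading and shouldn't be extrapolated to zero coverage. Plot log ΔD against log |Δf|. If both slopes are near 0.85, fit ΔD = a|Δf|^0.85 and compare a, the dissipation corrected for loading. Otherwise, compare at one shared frequency shift. Check that overtones 5, 7 and 9 agree on the ranking. Comparing at equal times would mislead, because CD63 abundance affects capture rate. More CD63 can also bind vesicles more tightly and mimic stiffness.

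Report the result as relative softness, since simple film models won't give a trustworthy vesicle modulus. If sizes or CD63 levels differ appreciably, add AFM indentation.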